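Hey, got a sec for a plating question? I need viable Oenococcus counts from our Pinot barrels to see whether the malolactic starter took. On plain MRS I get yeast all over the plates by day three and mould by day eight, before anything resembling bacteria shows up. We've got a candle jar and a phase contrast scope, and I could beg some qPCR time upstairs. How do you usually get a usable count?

Add an antifungal and make the medium friendlier to Oenococcus, which grows poorly on plain MRS. Here's what I'd use:

- Make MRS with 20% clarified tomato or preservative-free apple juice, at pH 4.8 to 5.0. Autoclave the agar separately from the acidic broth so it sets properly.
- Add natamycin at 50 to 100 mg/L once cooled to about 50 °C, and keep the plates dark. It suppresses both yeast and mould. Cycloheximide at 100 mg/L is an alternative, but it's toxic and lets Brettanomyces and some moulds through.
- Sample from mid-barrel with a sanitised thief, vortex well, and spread 0.1 mL in duplicate, from neat wine through four tenfold dilutions. Plate some starter too, to prove the medium works.
- Incubate in the candle jar at 25 to 28 °C, count at 7 to 10 days, and wait 14 before calling anything negative. Clean the jar and dry the plates first, since condensation encourages mould.

Expect pinpoint, whitish colonies. Check a few under phase contrast for small oval cocci in pairs and chains. Tetrads suggest Pediococcus, and rods suggest lactobacilli or acetic acid bacteria. Each chain gives only one colony, so counts run a little low.

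Around a million CFU/mL is what you want for active malolactic fermentation. Below about ten thousand and not rising a week later, the starter probably hasn't taken, so check temperature, SO2, pH and alcohol before reinoculating.

For a quick look today, spin down 10 mL and examine the pellet. Plenty of chains is encouraging, though it doesn't prove they're alive. I'd only beg qPCR time if the plates still fail, since it also counts dead starter cells unless you use a viability treatment such as PMA. Neither routine qPCR nor plating separates your starter from native Oenococcus.

Also measure L-malic acid now and in a week. A clear fall tells you malolactic is under way, often before the plates are ready.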